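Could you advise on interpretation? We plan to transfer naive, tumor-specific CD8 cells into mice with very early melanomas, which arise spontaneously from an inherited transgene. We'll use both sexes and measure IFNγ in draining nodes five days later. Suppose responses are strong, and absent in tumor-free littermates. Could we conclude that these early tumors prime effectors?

A strong response at the very start of a model can come from the procedure that created it. In intravenously seeded melanoma, good priming on day 1 probably reflects dying injected cells stimulating antigen-presenting cells. A week later, small nodules can still activate T cells in tumor-free nodes yet yield little IFNγ, even without progressive growth. Labs differ on this, so check it if you ever adopt that model.

That artifact needs an inoculum, however, and your tumors arise without one. There is no wave of injected, dying cells to mistake for the tumor's own influence.

Go ahead with your usual five-hour peptide restimulation and intracellular stain. Strong IFNγ above the littermate baseline would support the conclusion that early tumors in this strain prime effectors.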